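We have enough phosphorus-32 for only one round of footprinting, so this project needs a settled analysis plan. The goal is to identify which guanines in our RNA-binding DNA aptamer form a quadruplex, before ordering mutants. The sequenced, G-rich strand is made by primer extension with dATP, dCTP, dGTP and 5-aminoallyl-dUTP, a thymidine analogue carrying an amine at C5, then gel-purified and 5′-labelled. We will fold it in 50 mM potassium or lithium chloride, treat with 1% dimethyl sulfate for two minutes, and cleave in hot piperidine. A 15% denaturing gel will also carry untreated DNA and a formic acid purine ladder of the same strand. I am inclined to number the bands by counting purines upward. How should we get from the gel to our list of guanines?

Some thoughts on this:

Guanines in a quartet use N7 for hydrogen bonding, so they should resist dimethyl sulfate in potassium and react in lithium. Turning that contrast into positions by counting assumes that every purine gives one visible band and that nothing else does.

The aminoallyl groups carry positive charge, which slows fragments and makes their spacing uneven. Because the ladder comes from the same strand, corresponding fragments should still run together, so this matters little. Dimethyl sulfate may methylate a few of the amines, but they are mostly protonated near neutral pH and remain charged afterwards. Amines can also nick abasic sites, although those breaks fall at purines that piperidine would cleave anyway.

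A more serious possibility is that the analogue does not stay inert during the workup. Its side chain is an allylic amine conjugated to the uracil 5,6 double bond, giving it routes to reaction that thymine lacks. If acid or hot base leads to addition at that bond or ring opening, the base can be lost and piperidine will cut the backbone there. Bands could then appear at thymidine positions, including in the supposed purine ladder. Each extra band would shift every assignment above it, and unchanging bands within a G-rich stretch could be mistaken for unprotected guanines. Untreated DNA would not expose this, since it never meets piperidine. Such cleavage is plausible rather than certain, but one miscount could spoil the mutant order.

The bands should be assigned by fitting the whole pattern to the known sequence, allowing for cleavage at every analogue position, instead of counting purines upward. The guanine runs in the lithium lane provide the anchors, with the formic acid lane as support. One aliquot of the labelled strand should receive piperidine alone to reveal background cleavage. After normalizing for loading, the mutant list should contain only those guanines that rise clearly above this background in lithium and are protected in potassium, with any ambiguous positions marked as unresolved.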